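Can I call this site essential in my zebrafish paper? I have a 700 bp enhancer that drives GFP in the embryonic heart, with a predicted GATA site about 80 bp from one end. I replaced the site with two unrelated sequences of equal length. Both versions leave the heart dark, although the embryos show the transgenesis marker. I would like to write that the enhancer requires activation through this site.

Best answer: First truncate past the site and its neighbors, and test that beside the full enhancer. If expression also drops, activating input is supported.

If hearts still glow, both replacements may have caused local damage that disables everything else, or truncation may have removed an activator together with its repressor. Invert 50–80 bp around the site, with and without a replacement. Expression from both supports local disruption, although this test has little precedent. Before dismissing activation, especially without rescue, mutate neighboring sites alone and with your replacement. Increased or restored GFP suggests a repressor.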